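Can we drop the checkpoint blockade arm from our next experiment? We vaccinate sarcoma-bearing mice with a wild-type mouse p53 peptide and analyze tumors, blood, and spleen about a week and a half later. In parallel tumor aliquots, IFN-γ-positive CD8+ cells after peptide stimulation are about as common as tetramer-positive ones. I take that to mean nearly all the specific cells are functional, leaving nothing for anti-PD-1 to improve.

Don't drop it on that evidence. Shortly after self-antigen vaccination, tetramer may overlook tumor-infiltrating cells, while saturating peptide makes even impaired ones score positive. Matching counts therefore cannot establish healthy function. This is documented only narrowly, so test your model. Dilute peptide in tenfold steps and normalize each sample to its top dose, which should lie on a plateau. Also compare IFN-γ intensity, TNF-α, and CD107a among responders. If tumor trails spleen, there is dysfunction, and you need that arm to learn whether blockade helps.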